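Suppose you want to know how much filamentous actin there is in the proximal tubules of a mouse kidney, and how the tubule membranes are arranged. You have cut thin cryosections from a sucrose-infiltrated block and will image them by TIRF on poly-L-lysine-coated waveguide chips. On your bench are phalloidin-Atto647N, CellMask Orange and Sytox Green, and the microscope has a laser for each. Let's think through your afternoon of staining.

A quick three-color image could overstate the actin. Phalloidin combined with CellMask leaves dense bright spots of actin label on the waveguide, exactly where excitation is strongest. You might blame sticky Atto647N, but Atto565 does it too, and phalloidin alone does not. The pairing is the problem.

So put adjacent sections on separate chips, and never let them share liquid. Clear the sucrose-methylcellulose with three 10-minute PBS washes at 37 °C. Give one chip phalloidin at about 1:100 and the other CellMask at 1:2,000, in PBS for 15 minutes at room temperature. Wash twice for 5 minutes. For matching landmarks, give both Sytox Green at 1:500 for 10 minutes, then wash twice and mount.

Membrane dye also binds the chip itself. Before recording that channel, illuminate through the waveguide until the glow outside the tissue levels off.

The evidence here is limited and qualitative, so check that your actin follows the brush borders and that the bare chip is free of spots. You can then compare tubule structure between sections, though not fine colocalization.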